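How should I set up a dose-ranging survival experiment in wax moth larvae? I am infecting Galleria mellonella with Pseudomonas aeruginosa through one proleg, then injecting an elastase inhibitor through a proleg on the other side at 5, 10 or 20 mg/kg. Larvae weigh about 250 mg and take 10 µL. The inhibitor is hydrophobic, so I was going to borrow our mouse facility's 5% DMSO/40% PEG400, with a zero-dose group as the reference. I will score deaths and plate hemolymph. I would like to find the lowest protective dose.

Settle what you inject it in before you settle the doses. That borrowed mixture is biologically active. Around 35% PEG400 is enough to prevent P. aeruginosa growth, and DMSO slows growth at 5%. In mice, the combination can bring down organ bacterial loads and inflammation despite being delivered elsewhere in the body, so neither dilution nor the opposite proleg is a guarantee.

If the solvent rescues many of your zero-dose larvae, survival starts near its ceiling and the dose-response curve flattens. Having identical solvent in all groups makes the comparison fair, but it cannot tell you whether the drug would have saved larvae that the solvent already saved. Switching to untreated larvae as the reference would exaggerate the drug's benefit instead.

I cannot say how large this is in insects, or with a single injection, which may interfere less. You can find out while qualifying a better carrier:

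1. Begin with a solvent-free option, such as hydroxypropyl-β-cyclodextrin, even though your inhibitor dissolves more easily in the old mixture.
2. Work out the strength. Your volume is 40 mL/kg, so the top dose needs 20 ÷ 40 = 0.5 mg/mL.
3. Sonicate solid inhibitor into 10–20% w/v cyclodextrin in sterile water. Check pH and tonicity, pass the clear liquid through a sterile filter, and measure potency and stability. Make lower doses by diluting with the same carrier.
4. If it will not dissolve, consider a cellulose-based suspension or a vegetable oil. These must never be given intravenously and are poor choices for hemolymph, so you would need another route.
5. Compare growth curves in plain broth, each excipient and the full carrier at equal nutrient levels, looking for partial slowing too.
6. Most importantly, inject infected larvae with 10 µL of carrier or saline at your planned time, then score survival and counts. Any shift must be small next to the protection you want to detect.
7. Include both groups in the dose series. If you cannot avoid DMSO or PEG, use as little as possible and add larvae to allow for the narrower window.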